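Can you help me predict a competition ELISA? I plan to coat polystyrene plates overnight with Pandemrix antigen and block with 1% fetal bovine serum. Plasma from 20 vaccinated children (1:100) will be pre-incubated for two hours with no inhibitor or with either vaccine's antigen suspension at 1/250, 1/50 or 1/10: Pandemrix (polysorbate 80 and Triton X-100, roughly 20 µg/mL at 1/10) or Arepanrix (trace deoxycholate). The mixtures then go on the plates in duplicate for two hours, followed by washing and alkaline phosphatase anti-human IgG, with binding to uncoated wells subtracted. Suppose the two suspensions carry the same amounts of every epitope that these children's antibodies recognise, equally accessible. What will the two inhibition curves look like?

The main asymmetry in your design is that the Pandemrix competitor brings detergent onto the plate, and its concentration rises with the antigen dose. If that weakened antibody binding or lifted the coating, it would look like extra competition. However, 20 µg/mL is only 0.002%, about 25 times less than the 0.05% polysorbate routinely used in ELISA diluents and washes. Your other two dilutions contain only about 4 and 0.8 µg/mL. Even the highest level is well below the concentration at which Triton X-100 forms micelles, and plasma proteins will bind some of it. To separate the curves, these mild detergents would have to disrupt binding at levels far below those that IgG and adsorbed antigens normally tolerate, which is unlikely. They might trim nonspecific sticking slightly, but your uncoated-well subtraction should largely handle that. Trace deoxycholate is similarly unlikely to matter after dilution.

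You might also wonder whether coating with Pandemrix favours it as the competitor. It would if the children had antibodies to epitopes present or exposed only in that vaccine, but your supposition excludes this. Any epitopes revealed only by adsorption to plastic would escape both competitors equally, leaving the same residual signal.

I would therefore expect the two inhibition curves to overlap within assay error. For each child, signal should be highest without inhibitor and fall progressively through 1/250, 1/50 and 1/10, by about the same amount for both vaccines. Children will differ in how much inhibition they show, according to antibody concentration and affinity, and the curves may flatten early or stop short of complete inhibition. The detergent carried over at these dilutions should not give Pandemrix an appreciable advantage.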